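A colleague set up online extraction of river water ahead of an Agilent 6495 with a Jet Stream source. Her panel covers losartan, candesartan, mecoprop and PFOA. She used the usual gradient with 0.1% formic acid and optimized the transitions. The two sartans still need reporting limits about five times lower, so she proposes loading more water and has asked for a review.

Before loading more water, replace the formic acid with 1 mM ammonium fluoride. Acid seems right for [M+H]+, yet on a Jet Stream source fluoride can raise most sartans' response about tenfold, well beyond a doubling or tripling. Expect only a 20–40% change for mecoprop and PFOA in negative mode, so let the sartans decide. Inject replicate 2 µL portions of a 5 ng/mL standard directly with each additive, flushing between additives and widening the acquisition windows. Compare mean areas and signal-to-noise ratios, because the tenfold estimate rests on limited evidence.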